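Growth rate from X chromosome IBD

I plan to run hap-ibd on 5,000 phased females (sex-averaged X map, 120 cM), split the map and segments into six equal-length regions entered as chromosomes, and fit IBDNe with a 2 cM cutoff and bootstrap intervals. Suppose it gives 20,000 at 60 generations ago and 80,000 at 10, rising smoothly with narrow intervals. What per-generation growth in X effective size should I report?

IBDNe was developed for autosomes, so it relies on recombination accumulating at the map rate each generation. The X recombines along most of its length only in females, but its lineages spend about two thirds of their time in them. Your 120 cM map already includes that factor, and variation in the number of female meioses matters little over 10 to 60 generations. Using only females also gives the program the two haplotypes per person it expects.

Splitting the chromosome shortens segments that cross boundaries, which could make ancestry look older. That would matter if the fragments were treated as complete, but IBDNe allows for segments reaching chromosome ends, and you are splitting the map to match. Only roughly 10 to 20% of the short segments informing this period will cross a cut, so any residual bias should be small beside a fourfold rise. Do set the minimum region length low enough to admit 20 cM pieces.

The rate is ln(80,000/20,000)/50 = 0.0277, so report about 2.8% growth per generation in X effective size, averaged from 60 to 10 generations ago. Take its interval from the same calculation on each bootstrap trajectory, noting that six regions make it approximate.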